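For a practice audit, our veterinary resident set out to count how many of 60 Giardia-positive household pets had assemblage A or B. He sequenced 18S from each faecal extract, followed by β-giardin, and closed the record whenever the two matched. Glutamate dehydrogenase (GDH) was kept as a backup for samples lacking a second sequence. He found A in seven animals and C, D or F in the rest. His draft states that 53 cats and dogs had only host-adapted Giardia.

Reopen the 53 negative records and mark each "undetermined" unless assays able to reveal both A and B in a mixture succeeded on that sample. Matching 18S and β-giardin sequences do not meet that standard. Both assays often amplify a host-adapted assemblage while missing accompanying B, and β-giardin can miss A as well. The chromatogram frequently looks perfectly clean. His stopping rule therefore withheld GDH from animals whose B only that assay might have shown.

The audit can be repaired as follows.

1. Confirm that the 18S fragment includes the 5′ positions that distinguish F, then complete all three loci for all 60 pets. GDH may amplify from only a minority, but it earns its place by detecting different infections. Triose-phosphate isomerase or assemblage-specific PCRs are sensible extras, once checked locally.
2. List every assemblage seen in each animal. A cat with F at two loci and B at the third probably has both. Repeat unexpected findings, as conflicting loci can also arise from contamination or recombination.
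3. Assess the assays, keeping cats and dogs separate. For each assemblage, divide the samples detected by one assay by those detected by any. The fraction overstates sensitivity because it omits infections missed by the whole panel. Running prepared mixtures of A or B with host-adapted DNA checks coverage more directly. This is worth doing because the evidence for these biases is slim and primers differ, which also rules out borrowing correction factors.
4. Assign the final calls. Reliable A or B at a single locus is enough for "yes". Use "no", in the sense of none detected, only where the assays covering both succeeded. Where a needed reaction failed, the pet remains undetermined.
5. Rewrite the conclusion as "at least seven of 60", updated with any new positives, and put the undetermined count beside it. This describes carriage and does not establish that any owner was infected by a pet.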